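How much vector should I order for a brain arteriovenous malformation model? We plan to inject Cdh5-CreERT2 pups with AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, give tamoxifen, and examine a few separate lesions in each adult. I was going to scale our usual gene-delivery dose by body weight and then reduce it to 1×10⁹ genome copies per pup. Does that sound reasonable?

You need about thirty times less, so start near 3×10⁷ genome copies (GC) per pup. Delivery doses are meant to reach as many cells as possible, whereas a few malformations need only rare initiating events. At 1×10⁹ GC, expect nearly 60 lesions per brain and early deaths.

Work backwards from the count you want: dose ≈ mean lesions × 1.6×10⁷ GC. That rule rests on little data, and titres differ between facilities, so first try your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. Count lesions across whole brains and record survival to your endpoint.

Dilute serially to 3×10⁹ GC/mL in PBS with 0.001% Pluronic F-68. Inject 10 µL retro-orbitally under anaesthesia, and give 100 µg tamoxifen in corn oil subcutaneously in the same session.

You should get about two lesions per brain, with roughly one brain in seven having none. Divide the number of brains you need by 0.85 and by your survival fraction, then add a margin. Recalibrate if you change the injection age, capsid, promoter or mouse background.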